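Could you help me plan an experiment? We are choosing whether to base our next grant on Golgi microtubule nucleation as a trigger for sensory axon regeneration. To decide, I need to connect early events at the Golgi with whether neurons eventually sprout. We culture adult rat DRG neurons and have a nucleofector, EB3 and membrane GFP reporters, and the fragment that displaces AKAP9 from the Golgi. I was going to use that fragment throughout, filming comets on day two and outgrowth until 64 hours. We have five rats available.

Use two tools. The fragment suits early measurements, but it lowers viability too much for your outgrowth movies. Dead neurons would count as failures and survivors might be weak expressers, so your grant could rest on an artefact. CRISPR knockout acts quickly enough to handle the long recording.

1. Budget about one million cells, roughly one rat, per nucleofection. Five rats will only cover a pilot, so arrange more for replication.
2. Nucleofect freshly dissociated cells with membrane GFP and BFP-marked Cas9 targeting AKAP9. Use 0.5–1 µg of each plasmid and no more than 2 µg altogether. Change the medium two hours later.
3. Prepare a non-targeting control and, ideally, an independent AKAP9 guide. Green neighbours lacking BFP provide another comparison.
4. Stain sister dishes for AKAP9 and GM130 at 48 hours, without assuming loss at 24. Existing evidence of depletion is limited, so this check matters. Test γ-tubulin recruitment by GM130/γ-tubulin proximity ligation against time-matched controls, since recruitment is transient.
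5. Acquire frames every 10–20 minutes from 24 to 64 hours, using exposures of about 20–50 ms.
6. Score the first sustained axon blind. For each animal, divide initiating neurons by viable neurons that began axonless. Report deaths and pre-existing axons separately, and make sure survival matches controls.
7. In separate cultures, use the fragment for staining or proximity ligation at 24 hours and brief EB3 movies near 36 hours. Its safe window is not well mapped, so check cell health at those times.

Expect most control neurons to initiate and few knockout neurons to do so. Because knockout removes AKAP9 from the whole cell, your Golgi argument also needs the short fragment experiments to show reduced recruitment and nucleation. If both lines agree and survival is comparable, you have grounds for a proposal on initiation. Elongation of existing axons would need its own test.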